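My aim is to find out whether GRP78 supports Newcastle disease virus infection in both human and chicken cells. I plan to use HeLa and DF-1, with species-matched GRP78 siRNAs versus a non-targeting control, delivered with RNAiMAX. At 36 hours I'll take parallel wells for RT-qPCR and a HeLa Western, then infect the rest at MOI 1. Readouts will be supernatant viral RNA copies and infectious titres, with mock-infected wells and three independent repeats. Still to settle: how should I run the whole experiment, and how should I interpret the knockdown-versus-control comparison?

GRP78 is essential, so its depletion could reduce yield just by leaving fewer healthy cells. However, the protein is abundant and long-lived, and 36 hours of siRNA normally gives partial depletion that cultured lines tolerate. Even a 20% shortfall in cells would cost only about 0.1 log of virus. Explaining a several-fold drop would take substantial damage, which should be evident in the mock-infected knockdown wells. The comparison is sound as planned.

Seed equal cell numbers and keep siRNA and RNAiMAX amounts identical between knockdown and control. At 36 hours, confirm knockdown by RT-qPCR with species-specific primers and a stable reference gene, and by the HeLa Western. Use a cell count from parallel wells to set MOI 1 for each condition. Adsorb for about an hour, wash equally and add fresh medium. Collect supernatants at matched times, such as 12 and 24 hours, inspecting the mock wells each time. Measure RNA copies against a standard curve and titrate all samples on the same indicator cells.

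Analyse log-transformed values within each cell line, pairing knockdown and control by independent repeat. Lower RNA and titres in both lines would mean that GRP78 supports productive infection in both, without identifying the step involved. A larger fall in titre than in RNA would suggest less infectious particles. Unchanged yields would mean no dependence was detectable at that degree of knockdown, bearing in mind that DF-1 depletion is confirmed only at the RNA level.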